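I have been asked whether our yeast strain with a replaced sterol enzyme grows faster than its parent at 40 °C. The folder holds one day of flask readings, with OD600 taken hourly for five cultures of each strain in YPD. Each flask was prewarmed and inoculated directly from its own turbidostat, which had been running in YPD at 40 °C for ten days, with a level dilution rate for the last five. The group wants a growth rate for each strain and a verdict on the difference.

I should fit the curves I have and compare the rates in the ordinary way. For each flask, I will regress ln(OD600) on time over the exponential stretch, then compare the five slopes per strain with a two-sided Welch's t-test and report the difference with its confidence interval.

A single curve would worry me if the inocula had just come from 30 °C. A benefit can stay hidden for a day or two after such a shift, possibly because cells are still using enzymes and lipids made in the cool. In that case I would ask for about seven daily passages at 40 °C, each restarted at OD600 0.1, and compare the settled 24-hour densities.

These cells, however, had been dividing at 40 °C for ten days. Anything made at a lower temperature was diluted away long ago, the level dilution rates show that growth had settled, and the flasks were warm. Another week of transfers would only repeat what the turbidostats did. If the rates turn out alike, I will report no detectable advantage at 40 °C.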